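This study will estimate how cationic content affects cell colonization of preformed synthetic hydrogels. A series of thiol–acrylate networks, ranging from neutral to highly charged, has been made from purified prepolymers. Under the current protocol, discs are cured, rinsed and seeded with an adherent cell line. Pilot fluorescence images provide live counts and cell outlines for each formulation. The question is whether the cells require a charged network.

The primary analysis will test whether the charge effect survives purification of the finished gels. Comparing rinsed discs alone can inflate it by about an order of magnitude, probably because leftover material impedes cells unless strong charge compensates. That mechanism is unconfirmed, and its generality is unknown.

Each formulation will be divided among rinsing, ethanol without dialysis, and dialysis followed by ethanol. Dialysis will last several days in excess water renewed daily, and will be extended until neutral counts plateau. Ethanol treatment will be one hour at 70%. After three sterile PBS washes and one hour in 37°C medium, all discs will be seeded together with plastic controls.

Cells will be counted after a few hours, with live density and morphology assessed on days 3 and 7. We will report cationic-to-neutral density ratios by treatment and test the charge-by-purification interaction by two-way ANOVA on biological replicates. Stiffness and swelling will be rechecked.

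A ratio falling toward one through neutral recovery will indicate that charge is not required.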